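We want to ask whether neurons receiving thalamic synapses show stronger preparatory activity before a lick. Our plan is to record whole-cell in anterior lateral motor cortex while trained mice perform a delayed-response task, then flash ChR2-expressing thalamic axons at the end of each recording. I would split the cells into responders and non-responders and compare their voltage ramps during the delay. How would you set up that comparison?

Fix the grouping first. Your responders will probably include cells excited through local relays, which could blur a real difference in ramping. In this area, early EPSPs persist under topical TTX while later ones are lost, giving you a way to sort cells without silencing cortex during the task.

Run separate calibration sessions with 2 ms flashes, 20 mW and a 400 µm spot. Note when each baseline EPSP reaches 10% of its peak after light onset. Apply 1 mM TTX, make sure spikes fail, and designate cells that still respond as connected. You may not need 4-AP, but add 100 µM in several cells that stopped responding. Keep it for calibration only if it rescues an EPSP.

Check that a 5 ms cutoff splits those classes. If they overlap, you'll need the drug test after each behavioural recording. If they split cleanly, use identical flashes and no drugs in the task sessions.

The cutoff's error rate in trained, behaving mice isn't established, so describe cells below 5 ms as inferred thalamic targets. Then compare their ramp slopes with those of all remaining cells, accounting for mouse identity.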